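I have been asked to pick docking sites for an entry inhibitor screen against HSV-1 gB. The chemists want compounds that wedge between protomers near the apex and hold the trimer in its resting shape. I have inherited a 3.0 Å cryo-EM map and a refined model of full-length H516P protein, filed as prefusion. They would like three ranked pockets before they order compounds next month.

Before ranking anything, I need to know whether this apex is closed, and with H516P I expect it is not. Closed gB needs a straight central helix just as postfusion gB does, so a proline there favors the kinked, primed state between them. I could be docking into gaps that the resting trimer lacks.

I will inspect the map for splayed helix tips, a cracked apex and domain II sitting almost two helical turns too low. Reprocessing is unlikely to rescue it, since this mutant should supply essentially no closed particles.

The docking model should come from wild type. If we have to collect our own data, I will request residues 31–904 with a signal peptide and N-terminal tag, expressed in human suspension cells and extracted in DDM/CHS at pH 8. Roughly four fifths should stay closed, although that estimate has limited support and I will count our own classes. I will subclassify the prefusion-like particles in 3D and build into the class with straight helices and a sealed apex.

S392C/A527C without proline would give uniform closure, but it distorts the 392 loop. Pocket shapes need native detail, so the ranking waits for wild-type coordinates.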